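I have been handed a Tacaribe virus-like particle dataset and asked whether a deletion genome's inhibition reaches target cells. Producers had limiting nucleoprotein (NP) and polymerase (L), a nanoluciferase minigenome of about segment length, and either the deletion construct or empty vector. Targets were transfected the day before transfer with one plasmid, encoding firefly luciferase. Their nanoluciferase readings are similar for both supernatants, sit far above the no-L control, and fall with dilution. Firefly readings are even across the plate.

A flat result in pre-transfected targets makes me check what went into them. Extra NP and L in those cells can hide a defective genome's effect, probably because the genomes no longer have to compete for replication proteins. Had that been the setup, I would want untransfected targets before accepting a negative.

These targets received only a firefly plasmid, which supplies no replication machinery. The minigenome still depends on the NP and L that arrived with the particles, so there is no helper surplus to mask anything. The signal also clears background and responds to dilution, which tells me that a substantial drop in delivery would have shown.

I will analyze the plate as usual. I will normalize nanoluciferase to firefly in each well, divide the deletion condition by the empty-vector condition within each independent experiment, and report the ratio with its confidence interval. If it sits near one, my conclusion will be that this construct shows no detectable carry-over under these conditions. The interval will show how large an effect we could have missed.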